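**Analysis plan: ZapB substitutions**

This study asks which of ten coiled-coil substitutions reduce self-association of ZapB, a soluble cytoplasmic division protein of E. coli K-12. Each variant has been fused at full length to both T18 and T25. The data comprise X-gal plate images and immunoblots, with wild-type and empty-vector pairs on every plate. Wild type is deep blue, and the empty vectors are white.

We will score the existing full-length pairs directly against wild type on the same plate. Such fusions can conceal defects when a periplasmic domain is tethered to the membrane, in which case the anchor should be removed and the domain expressed in the cytoplasm. ZapB has no anchor and already resides there, so no redesign is needed. Paler variants with normal protein levels will be classed as weakened, and equally blue variants as showing no detectable change. Poorly expressed variants will be reported as unresolved.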